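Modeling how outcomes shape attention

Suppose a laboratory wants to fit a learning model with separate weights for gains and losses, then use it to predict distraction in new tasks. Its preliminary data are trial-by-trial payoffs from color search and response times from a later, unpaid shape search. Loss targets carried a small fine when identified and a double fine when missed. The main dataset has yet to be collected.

Under these payoffs, identification halves the fine, so the fitted loss weight may measure relative reward. The main dataset needs training in which selection itself is costly. Set all errors, timeouts and neutral outcomes to zero. Correct loss responses yield −10¢ or +10¢ in an 80:20 ratio, and correct gain responses yield the opposite. Uninstructed participants largely persist in responding.

Equalize learning opportunities by presenting next whichever color has been correctly reported least often. Before fitting, ask participants to explain their earnings, and test whether those citing color show more loss capture, as strategic withholding predicts.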